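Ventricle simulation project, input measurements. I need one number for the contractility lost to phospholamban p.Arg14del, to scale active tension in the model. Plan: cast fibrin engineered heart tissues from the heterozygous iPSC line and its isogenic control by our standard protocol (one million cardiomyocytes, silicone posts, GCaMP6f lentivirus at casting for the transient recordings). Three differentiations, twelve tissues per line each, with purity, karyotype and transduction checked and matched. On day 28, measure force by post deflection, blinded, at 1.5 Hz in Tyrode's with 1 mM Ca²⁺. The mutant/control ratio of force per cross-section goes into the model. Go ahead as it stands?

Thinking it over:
Since this ratio will scale tension throughout the ventricle, I need to know whether anything besides the mutation could set its size. Fewer myocytes or different compaction could pass for altered contractility, but purity is matched, force is divided by cross-section, and three differentiations cover batch effects. Day 28 tissue is immature, which limits any extrapolation to adults, though I accept that in choosing this system.

The bath and pacing also seem defensible. Calcium at 1 mM is near the physiological ionized level and avoids saturating force, which might hide a deficit. Pacing both lines at 1.5 Hz removes differences in spontaneous rate while staying within the human range.

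Then there is GCaMP6f, which is only present because our standard protocol includes it. It is a calmodulin-based calcium binder, so I would be expressing an extra cytosolic buffer for four weeks in a disease of calcium handling. I had treated matched transduction as settling this, but equal expression cancels from a ratio only if it changes force by the same proportion in both lines. In the control, buffering may slightly blunt the twitch. In the mutant, where abnormal cytosolic calcium may drive cumulative stress on the reticulum and mitochondria, it could relieve the very injury that weakens the tissue. A ratio near one could then mean either a mild mutation or a partly treated one, and none of my checks would tell them apart. Leaving the excitation light off would not help, because the sensor binds calcium regardless.

I cannot be sure that this rescue happens, or how large it would be, but I think the risk is substantial, and the ventricle I am simulating contains no sensor. Post deflection does not need one either. I will cast the force tissues from both lines without the lentivirus, keep the remaining design unchanged, and take the model's ratio only from those. Any transient recordings can come from separate transduced tissues.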